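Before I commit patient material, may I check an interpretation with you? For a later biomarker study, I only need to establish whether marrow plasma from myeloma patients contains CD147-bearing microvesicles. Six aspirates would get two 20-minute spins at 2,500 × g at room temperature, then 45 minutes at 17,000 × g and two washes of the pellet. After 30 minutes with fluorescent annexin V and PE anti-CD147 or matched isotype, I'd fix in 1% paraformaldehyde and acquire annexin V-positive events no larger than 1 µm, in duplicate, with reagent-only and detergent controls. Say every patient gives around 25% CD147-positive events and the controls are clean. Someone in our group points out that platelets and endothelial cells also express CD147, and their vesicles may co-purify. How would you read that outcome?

I'd start with what those events are likely to be. Two spins at 2,500 × g remove cells and nearly all platelets, and 17,000 × g collects the larger vesicles. Events of 1 µm or less that bind annexin V and vanish in detergent behave like membrane vesicles. Clean reagent-only tubes argue against antibody aggregates, and a clean isotype supports specific CD147 staining.

Your colleague is right that platelet and endothelial vesicles will come down in the same pellet, as will those from red cells and leukocytes, which also carry CD147. Could that overturn your conclusion? It would if you were claiming that the vesicles came from myeloma cells, or that they were more abundant than in healthy marrow. But you are only asking whether CD147-bearing microvesicles are present, and one shed by a platelet or an endothelial cell still counts. Even if none came from the tumour, your answer would be the same. Cell of origin can wait for the biomarker study.

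A signal of around 25% in all six patients is also far more than a marginal shift above the isotype, bearing in mind that it describes the annexin V-positive vesicles your cytometer can detect. I'd go ahead as planned and read that outcome as a clear yes: marrow plasma from these patients contains CD147-bearing microvesicles.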